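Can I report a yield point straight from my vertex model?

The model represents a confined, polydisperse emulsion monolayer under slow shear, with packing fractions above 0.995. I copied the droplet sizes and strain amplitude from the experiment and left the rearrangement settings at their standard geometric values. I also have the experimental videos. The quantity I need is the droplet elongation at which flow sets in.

You would probably report too large an elongation. The standard setting postpones each swap until the aqueous junctions bounding a contact meet. Real contacts, including non-adhesive ones, can snap shut with about a junction's width of flat film remaining, even when shear is slow.

Write the cutoff between junction centers as ℓ = α√((1−φ)/ρ), where ρ is droplet number per area and φ is the equatorial packing fraction of each video. Run quasistatic simulations from the classical α ≈ 2.0 to beyond 4.4, staying under ℓ√ρ ≈ 0.3 for reliability.

For both videos and runs, triangulate the centers and area-average the elongation tensor Q, whose magnitude is ln(aspect ratio)/2. Divide the time-averaged dQxx/dt, following the flow, by the time-averaged pure shear rate Vxx to get f. Fit f = 1 − 0.5 exp[(sign(Vxx)Qxx−Q*)/λ], with width λ, and keep the α that makes the yield elongations Q* agree.

Something near 4.4 is plausible, but the evidence is narrow and the value depends on the model. Cross-check ℓ against the junction separation at which your filmed contacts start collapsing.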